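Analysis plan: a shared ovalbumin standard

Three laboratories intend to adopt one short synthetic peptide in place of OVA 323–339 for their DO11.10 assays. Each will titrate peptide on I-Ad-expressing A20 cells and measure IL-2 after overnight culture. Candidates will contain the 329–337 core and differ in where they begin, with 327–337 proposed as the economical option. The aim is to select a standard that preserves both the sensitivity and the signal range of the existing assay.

The reference and default standard will be native OVA 325–337 with an amidated C-terminus. It starts at P-4, four residues before the core, and has the parent's full activity.

The P-2 candidate, 327–337, will not serve as the reference. Although it retains the canonical backbone contacts, it is about sevenfold less potent in this system and gives about two thirds of the maximal IL-2. Glycine extension to P-4 corrects the maximum but leaves a three- to fourfold potency deficit, so it is also unsuitable.

1. Materials. All shortened peptides will end at amidated residue 337 and share the same N-terminal chemistry. The core and valine 327 will remain native. The overlapping 327–335 register will be accepted, since the reference is fully active with it intact.
2. Candidates. Any peptide starting after 325 must qualify against the reference. This includes 326–337, because whether residue 325 itself is needed remains unresolved.
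3. Measurements. Each laboratory will run the reference, candidates and parent together in threefold molar dilutions, with triplicate wells and controls without peptide, on three separate days. Doses must define both baseline and plateau.
4. Fitting. Each curve will be fitted with a four-parameter logistic model to obtain its EC50, the half-maximal concentration, and its maximum above background. Curves will not be scaled to their own maxima, which would conceal a reduced plateau.
5. Comparison. Within each run, relative potency will be the reference EC50 divided by the candidate EC50. Relative maximum will be the candidate maximum divided by the reference maximum. Both will be summarized as geometric means with confidence intervals, accounting for laboratory.
6. Interpretation. Differences will be reported as differences in stimulation. Steadier MHC binding and protection from proteases are both possible explanations, and IL-2 curves cannot distinguish them.
7. Selection. A shorter candidate must be at least as good as the reference on both measures, and an inconclusive comparison will not qualify it. Unless one meets that requirement, all three laboratories will adopt amidated 325–337.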